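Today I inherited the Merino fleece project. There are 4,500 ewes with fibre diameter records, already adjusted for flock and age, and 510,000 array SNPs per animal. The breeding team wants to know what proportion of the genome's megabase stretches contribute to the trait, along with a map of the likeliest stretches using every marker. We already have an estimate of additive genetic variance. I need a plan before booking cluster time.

I have more than a hundred SNPs per ewe, which rules out trusting a proportion, P, estimated directly at full density. A window mixture with one effect variance could switch on almost everything, probably because each window has enough markers to absorb residual noise. Matching chains would not reassure me. If I gave each window its own variance, a tiny variance would look just like exclusion, and I would mostly get my initial guess back.

What matters most is therefore to learn P from a sparse, common-variance pilot and freeze it for the map. The causal loci occupy the same windows whichever panel I use.

First, I will define W windows of about 1 Mb and retain around 50,000 SNPs at even intervals. A marker in an active window containing m markers gets inclusion probability min(1, k/m), with k = 10.

Next, I will give the common variance a prior mean of Va/(H × P₀ × W × k), from our additive variance Va, mean heterozygosity H and starting proportion P₀. One chain will begin at 0.04 and another at 0.4. Every iteration will update P from Beta(1 + w, 1 + W − w), with w windows currently active.

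Before going on, I will look for dependence on the start or drift toward one, as thinning may not be enough for this flock. I will also generate traits with known P from these genotypes. Poor recovery means trying a sparser panel or giving the team results across assumed values. I need that check because the approach has only modest simulation support, one stage at a time, and none for real traits, major genes or rare alleles.

Finally, I will restore all markers to the same windows, lock P at the pilot's posterior mean, change k to 2 and recompute the variance prior. Individual window variances are acceptable by then. Two more runs at the pilot's credible limits will show how sensitive the map is. Should the team want windows half as wide, I will halve P to preserve P × W.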